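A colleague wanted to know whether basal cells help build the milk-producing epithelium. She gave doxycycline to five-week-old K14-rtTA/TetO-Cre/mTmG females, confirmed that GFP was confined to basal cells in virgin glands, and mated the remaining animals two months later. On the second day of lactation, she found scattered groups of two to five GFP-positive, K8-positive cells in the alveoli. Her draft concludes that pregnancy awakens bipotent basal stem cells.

The conclusion is premature, because these clones probably reflect driver leak. K14-rtTA/TetO-Cre can recombine the reporter in luminal cells during pregnancy without doxycycline. Her virgin glands and two-month wait cannot exclude an event that happens after mating.

She needs females with all three transgenes that have never received doxycycline, collected on the second day of their first lactation. In both groups, she should count luminal clones per unit of epithelium and record clone sizes and the labeled luminal fraction. She should then subtract the never-induced mean from the induced mean, treating each mouse as one replicate. Background could explain her entire signal.

She should also inspect each clone's neighbors, since a lack of labeled basal cells favors a luminal origin. Any excess could still come from rare luminal cells marked during the pulse, so it calls for labeling the luminal lineage almost completely and testing for dilution by unlabeled cells.

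Evidence for this leak is limited and qualitative, so she must measure it in her colony. Meanwhile, the draft should report probable doxycycline-independent recombination, with basal origin unestablished.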